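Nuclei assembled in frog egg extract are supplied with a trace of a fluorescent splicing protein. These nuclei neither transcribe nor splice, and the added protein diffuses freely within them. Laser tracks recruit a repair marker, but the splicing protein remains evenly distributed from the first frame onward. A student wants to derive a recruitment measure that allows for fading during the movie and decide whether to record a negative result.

Splicing can hide recruitment by occupying most of a scarce protein. Here nothing is being spliced and the protein is already free, so ordinary normalization suffices, without inhibitors or extra protein.

Background-subtracted intensity is proportional to concentration multiplied by a shared fading factor. Dividing track intensity by nuclear intensity cancels that factor. Dividing again by the predamage ratio removes initial unevenness:

R(t) = [track(t)/nucleus(t)] / [track(before)/nucleus(before)].

If R remains at one, within the variation of undamaged regions, record no detectable recruitment under these extract conditions.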